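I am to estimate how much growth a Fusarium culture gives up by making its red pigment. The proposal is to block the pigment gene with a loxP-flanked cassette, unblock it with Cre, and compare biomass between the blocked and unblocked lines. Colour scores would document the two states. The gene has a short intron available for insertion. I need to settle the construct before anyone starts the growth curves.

Most people would first try the intron, preserve its splice signals, and count every PCR-confirmed excisant as a full producer. But Cre leaves a loxP scar, and in a short Fusarium intron that scar can substantially impair the gene. I could end up comparing no pigment with a little pigment, and underestimating any cost of normal production.

My estimate therefore depends mainly on where I put the cassette. Just upstream of the start codon, it still switches the gene off, and its scar allows much better recovery. I will start at 7 bp upstream, confirm integration and colour loss, single-spore purify twice, and genotype the excisants after Cre treatment.

Results differ between labs, so I need to see recovery for this gene on the medium chosen for the growth curves. I will grow equal plugs beside the wild type and blocked parent, recording when colour appears and how intense it gets. I expect it to be largely restored. Upstream excisants that match the wild type will go into the biomass comparison, with a scarless replacement line taking their place if none does.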